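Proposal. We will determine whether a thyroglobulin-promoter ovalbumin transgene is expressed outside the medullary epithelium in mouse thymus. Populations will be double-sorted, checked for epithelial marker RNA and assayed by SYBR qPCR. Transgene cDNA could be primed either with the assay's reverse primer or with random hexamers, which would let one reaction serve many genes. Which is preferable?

Review. Epithelial carryover would be the standard objection, but double sorting and the marker address it. More important is that one option pools different molecules into a single reading, which then exaggerates the intended one. Acid release likewise overstates maximal glycolysis when all of it is counted: even sugar-free cells show some, probably from measurement error or another acid source.

Hexamers would pool message with any antisense RNA, making expression look too widespread. Your line may be unaffected. However, ordinary qPCR finds Ova in dendritic cells and other antigen-presenting subsets in RIP-mOVA, possibly through antisense, but only in mature medullary epithelium in RIP-OVAhi. A promoter cannot vouch for a line or a strand.

Choose the reverse primer, which copies sense RNA. Add a forward-primed reaction for antisense and an unprimed one for self-priming, using tagged primers if that is substantial. Report sense copies and their fraction for every population against nontransgenic controls, and validate by in situ hybridisation.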